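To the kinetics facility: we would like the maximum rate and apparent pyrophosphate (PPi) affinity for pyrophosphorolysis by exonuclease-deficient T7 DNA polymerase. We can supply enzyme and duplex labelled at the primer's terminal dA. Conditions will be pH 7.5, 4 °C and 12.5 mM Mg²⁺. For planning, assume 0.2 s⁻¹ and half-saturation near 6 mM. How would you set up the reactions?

Your curve will have to extend beyond what the buffer can keep dissolved indefinitely. In such cases the order of addition matters, because an overloaded solution is usable only between its creation and the appearance of solid.

You need about 12 mM PPi, twice the half-saturating level, whereas roughly 5 mM stays dissolved with magnesium. A combined stock would deliver too little and flatten the curve early, while a series that stopped at the limit would never reach the midpoint. Fortunately, precipitation takes about 30 seconds, and your fastest reactions will be about 90% complete in 20.

We propose the following. After checking that PPi doesn't bind without metal, we will add it to magnesium-free enzyme–DNA, for final concentrations of 1–12 mM. Each reaction will start with Mg²⁺ plus 20 µM unlabelled dATP, to prevent label reincorporation and further shortening. Above 5 mM we will quench within 20 seconds, subject to a turbidity test in your buffer.

We will fit the rates to one hyperbola and report apparent constants. We won't adjust for calculated metal occupancy, since this enzyme's rate doesn't track it over this range, probably because nucleotide release is the slow step.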